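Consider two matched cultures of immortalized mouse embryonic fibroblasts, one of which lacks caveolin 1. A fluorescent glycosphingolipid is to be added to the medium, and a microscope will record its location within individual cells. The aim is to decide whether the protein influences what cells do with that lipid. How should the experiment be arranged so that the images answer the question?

An image records the lipid present in each compartment, which is everything that has arrived minus everything that has left or been broken down. An early image mostly reflects binding and entry. A later one also reflects sorting and retention, so equality in the first does not imply equality in the second.

This distinction matters in at least some lines of these cells. Knockout and wild type resemble each other after 15 minutes, but after hours the knockout has accumulated probe in late endosomes or lysosomes, whereas the wild type concentrates it near the nucleus. Each step follows from that behavior.

1. The difference takes time to develop, so expose both cultures to 5 µM albumin-complexed BODIPY-lactosylceramide or BODIPY-GM1 for 3 hours at 37 °C. This is the most important choice.
2. Newly entered probe is still in transit, so wash and chase for 1 hour at 37 °C.
3. Position alone cannot identify an organelle, so image live with 20 nM LysoTracker Deep Red to mark acidic compartments.
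4. Brightness depends on the amount taken up, so use a ratio. For each cell, overlap equals the background-corrected BODIPY intensity within LysoTracker-positive regions divided by that in the whole cell. Score it blind to genotype.
5. Unequal supply could also change the distribution, so include binding on ice and 15-minute uptake. Similar values make a gross labeling imbalance unlikely, though a slight uptake difference could compound over hours.
6. The outcome is not uniform between research groups, so compare early and late overlap with a single probe in your own cultures before investing further.

The pilot then determines the next move. With comparable labeling, an early difference or no difference gives no grounds to assume a late sorting defect. If overlap is higher in knockouts only at the late time, proceed with prolonged loading and test whether near-endogenous caveolin 1 reverses the change.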